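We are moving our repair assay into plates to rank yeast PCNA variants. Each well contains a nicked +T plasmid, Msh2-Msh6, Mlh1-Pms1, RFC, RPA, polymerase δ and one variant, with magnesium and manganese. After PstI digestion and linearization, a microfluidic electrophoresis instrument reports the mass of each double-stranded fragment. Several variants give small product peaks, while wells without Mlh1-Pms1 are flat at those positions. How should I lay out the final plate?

Pair every variant with its own well that lacks polymerase and is otherwise identical, including Msh2-Msh6 and both metals.

Your instrument sizes fragments but cannot tell how they arose. PstI cuts the strand opposite an unrepaired extra T, and a nearby Mlh1-Pms1 nick in the T-bearing strand completes the break. Your flat wells lack that second nick, so they understate background. Because PCNA activates the endonuclease, each variant may have a different background, enough to reorder weak performers.

For each well, divide the summed mass of the product peaks by that sum plus the full-length linear peak, and multiply by 100. Rank variants by the complete value minus its polymerase-free partner, keeping both readings in your report. Treat close rankings cautiously, as the correction is approximate. Once, confirm that endonuclease-dead Mlh1-Pms1 removes the polymerase-free peaks.

Reserve further wells for mispair-binding-defective Msh2-Msh6(F337A), which should abolish mispair-dependent repair while still limiting strand displacement. Do not subtract wells with no Msh2-Msh6, where polymerase δ may displace more freely and exaggerate background.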